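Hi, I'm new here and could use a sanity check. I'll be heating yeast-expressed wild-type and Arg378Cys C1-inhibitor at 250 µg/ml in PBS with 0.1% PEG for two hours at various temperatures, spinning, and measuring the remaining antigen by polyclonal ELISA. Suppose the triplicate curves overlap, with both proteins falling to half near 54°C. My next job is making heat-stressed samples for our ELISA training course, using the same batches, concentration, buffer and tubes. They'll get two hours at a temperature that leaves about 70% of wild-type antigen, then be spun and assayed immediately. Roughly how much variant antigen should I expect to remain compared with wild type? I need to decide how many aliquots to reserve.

What we need to know is whether the training samples differ from the curve samples in any way that could separate the two proteins. Heated C1-inhibitor can aggregate, and that loss depends on concentration, time and buffer as well as temperature. We are keeping the same concentration, two-hour incubation and buffer, along with the same batches and tubes, so we are essentially repeating a point on the curves.

The new cysteine deserves a thought, since it could form disulfide-linked dimers or affect folding. But any effect it has on antigen recovery under these conditions is already included in the overlapping curves. The same goes for yeast glycosylation and sticking to the plastic. A difference that developed during storage would escape that comparison, but we are spinning and assaying immediately.

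A polyclonal ELISA may also recognise latent protein or small soluble polymers, so matching signals would not establish that the proteins are equally active. That does not affect our forecast, because the course measures the same remaining antigen that the curves did.

Could we be reading too much into a shared midpoint? If we knew only that both reached half near 54°C, different slopes could separate them at the 70% point. Here, though, the triplicate curves themselves overlap, and our temperature will sit a little below 54°C, within the measured range. A small error in block temperature could move recovery noticeably on that slope, but it would move both proteins together.

We should expect about 70% of the variant antigen to remain, essentially the same as wild type. Given overlapping curves, I'm confident of that within ordinary ELISA scatter. Reserve the same number of aliquots for the variant as for wild type.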